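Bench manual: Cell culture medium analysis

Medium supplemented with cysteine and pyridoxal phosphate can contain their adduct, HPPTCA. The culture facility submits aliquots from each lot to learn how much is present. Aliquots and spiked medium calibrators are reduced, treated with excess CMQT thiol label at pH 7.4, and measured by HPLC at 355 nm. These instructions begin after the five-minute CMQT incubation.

1. Add 10 µL of 3 M perchloric acid per 50 µL of medium, even if it is protein-free, because surplus CMQT labels HPPTCA only after acidification.
2. Stand all tubes, including calibrators, at room temperature for five hours. Chilling, neutralizing, removing CMQT or injecting sooner leaves labelling incomplete, although cysteine looks fine.
3. Centrifuge and inject once the peak has levelled off. Expect it to last at least 48 hours.
4. Verify that plateau for each formulation with hourly and next-day injections, since these times come from one laboratory's plasma work.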